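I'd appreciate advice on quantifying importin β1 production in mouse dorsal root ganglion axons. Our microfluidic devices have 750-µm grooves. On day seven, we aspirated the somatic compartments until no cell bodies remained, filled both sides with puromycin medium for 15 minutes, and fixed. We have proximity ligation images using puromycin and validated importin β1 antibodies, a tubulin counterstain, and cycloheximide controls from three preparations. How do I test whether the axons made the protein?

Your existing images can answer this. With intact neurons, labelling both sides leaves the origin uncertain, because somatic labelling can yield signal beyond grooves that long even during a brief pulse. Your cell bodies were gone before puromycin arrived, so they could supply no labelled protein.

Go ahead with the standard analysis. Choose fields at equal distances from the grooves, divide puncta counts by tubulin-stained area, and compare devices with and without cycloheximide, treating each preparation as one replicate. Signal reliably above the cycloheximide level indicates axonal synthesis.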